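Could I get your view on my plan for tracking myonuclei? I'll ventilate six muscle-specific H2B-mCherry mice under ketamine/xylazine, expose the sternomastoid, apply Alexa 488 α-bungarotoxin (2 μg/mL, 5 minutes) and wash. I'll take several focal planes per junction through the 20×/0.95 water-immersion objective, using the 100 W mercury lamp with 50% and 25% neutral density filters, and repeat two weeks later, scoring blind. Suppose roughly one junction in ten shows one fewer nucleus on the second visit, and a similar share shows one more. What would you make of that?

The balance between gains and losses is the main clue, so I'd ask whether any step could produce real changes of that size or merely alter what you can count.

The lamp bleaches mCherry as well as exciting it. Your two filters together pass 12.5% of the light, though, and you're taking only several planes of a bright, concentrated nuclear label. A nucleus would need to lose most of its signal to disappear, and its neighbours would fade visibly too. Bleaching would also favour losses over gains, so it is both unlikely at this exposure and a poor fit.

Bungarotoxin blocks the receptors it labels, and prolonged paralysis could remodel a junction. However, a single five-minute application at about 250 nM should leave many receptors free, transmission has a substantial safety margin, and new receptors arrive between visits. Washing removes free toxin, while the anaesthesia and ventilation are brief. Surgery or drying could injure a superficial fibre, but regeneration would usually announce itself through a fragmented endplate and central nuclei, rather than one nucleus changing under an intact junction.

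The dull steps matter more. Re-exposing the muscle, covering it with saline and positioning the objective change its stretch and tilt, and healing adds some scattering tissue. In widefield images, two touching nuclei can then merge or separate, and one at the endplate edge or in an adjacent fibre can be scored in or out. Your muscle-specific label excludes Schwann cell nuclei, but not those ambiguities. Miscounting just one nucleus in about a fifth of paired observations is enough, and is quite plausible.

I'd read your result as stable synaptic nuclear number over two weeks, with the symmetric differences most likely reflecting counting error, and I wouldn't claim turnover from it. Reposition and reimage some junctions within one session to measure that error. Only a two-week discrepancy rate clearly above it, with identifiable nuclei arriving or leaving, would support real movement or exchange.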